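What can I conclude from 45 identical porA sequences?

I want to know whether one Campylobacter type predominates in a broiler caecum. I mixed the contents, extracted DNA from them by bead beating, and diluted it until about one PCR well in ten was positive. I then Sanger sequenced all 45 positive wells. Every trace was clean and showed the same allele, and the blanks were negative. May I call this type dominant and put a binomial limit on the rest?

Data like yours arise when template molecules scatter at random among wells. With only a tenth of wells positive, about 95% of those positives began with one molecule, so you have approximately 45 independent draws from the amplifiable porA copies in the extract.

A run of identical sequences would deserve suspicion if it came from picked colonies. Abundant Campylobacter types can grow on a plate yet escape picking, leaving a minority type looking dominant. Your DNA came straight from the caecal contents, so no cell had to form a separate colony to be counted, and that bias cannot operate.

Go ahead with the usual calculation. The one-sided 95% upper limit for all other alleles combined is 1 − 0.05^(1/45), or about 6.4%. Report that one porA type dominated, with others making up no more than roughly 6.4% of amplifiable copies. As with any single-locus PCR result, this covers templates your primers recognise, and the allele could be shared by more than one strain.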